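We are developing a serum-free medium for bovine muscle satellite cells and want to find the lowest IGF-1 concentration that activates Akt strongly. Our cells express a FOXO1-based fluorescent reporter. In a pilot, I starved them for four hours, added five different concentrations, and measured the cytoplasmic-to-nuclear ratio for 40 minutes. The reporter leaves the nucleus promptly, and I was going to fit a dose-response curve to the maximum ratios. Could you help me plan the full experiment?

Record for longer, and establish when the signal depends on Akt before fitting anything. In starved MCF10A cells given EGF plus insulin, this type of reporter becomes Akt-specific only after about an hour, probably because other kinases contribute early. Your maxima could likewise overstate Akt activity, even after baseline subtraction. That timing rests on one cell line, reporter design and stimulus, so you must determine it for your cells.

1. Titrate two distinct Akt inhibitors, such as MK2206 and ipatasertib, to their lowest fully effective doses. PRAS40 phosphorylation provides an independent check.
2. Prepare unstimulated wells and IGF-1 wells pretreated with vehicle or each drug separately. Image for an hour before stimulation and six hours afterward.
3. Using population median changes in the ratio R from baseline, calculate f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t). This is the fraction of the response that resists inhibition. A brief rise followed by a low trace does not by itself mean a drug has failed.
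4. Open the scoring window once f stays near zero for both drugs, and use the same window at every concentration. Plan provisionally on 90-360 minutes, but let these controls decide.
5. End any dividing cell's trace about 75 minutes before its sharp mitotic drop, because changing shape distorts R.
6. Score each cell as its median R within the window minus its median over the baseline hour.
7. Verify that inhibited cells score near or below unstimulated cells, and that adding inhibitor during the plateau lowers R.
8. Check for traces crowding at a ceiling, which can make different doses look equivalent. If they do, include lower concentrations or extend the recording.

Then fit your curve to the median scores from independent cultures. If the first 40 minutes also matter for your medium, measure Akt or PRAS40 phosphorylation over that period.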